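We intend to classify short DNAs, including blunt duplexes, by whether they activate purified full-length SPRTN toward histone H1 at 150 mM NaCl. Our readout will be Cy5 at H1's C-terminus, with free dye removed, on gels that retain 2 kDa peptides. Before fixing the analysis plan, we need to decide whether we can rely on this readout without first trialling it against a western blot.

Yes, we can. Short blunt duplexes make SPRTN release about 2 kDa from this labelled end, so the dye marks the very product we need to see. A comparison would only tell us whether a blot, which might confuse the remainder with intact H1, could also serve. We will keep the front on each gel and scan whole lanes for fluorescence before staining. Any product rising above the no-DNA and inactive-enzyme controls will count as activation, and we will inspect the peptide region before declaring any DNA inactive.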